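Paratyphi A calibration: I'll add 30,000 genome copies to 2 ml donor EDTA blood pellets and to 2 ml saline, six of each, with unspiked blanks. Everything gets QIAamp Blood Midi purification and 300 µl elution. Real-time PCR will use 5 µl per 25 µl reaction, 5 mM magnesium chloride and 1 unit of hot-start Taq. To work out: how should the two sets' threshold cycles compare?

Let's start with the copies. We put 30,000 into 300 µl and take 5 µl, so complete recovery gives 500 per reaction, comfortably above sampling noise. A one-cycle gap would need about a twofold difference in recovery or an equivalent loss of amplification.

Could blood inhibitors do that? Haem inhibits Taq and EDTA binds magnesium, but this kit was designed for anticoagulated blood at this scale, and its digestion and washes remove both well. Residual EDTA would have to approach millimolar levels to matter against 5 mM magnesium, which is implausible after washing. Human DNA does come through, at roughly 0.5 to 1 µg per reaction. That is a substantial background, but a specific assay with hot-start Taq usually tolerates it with little delay.

Saline is actually the less typical material for this column. Blood supplies its own carrier DNA, whereas our spike alone is only about 0.15 ng, so small adsorptive losses could count for more. Still, binding is driven by the chaotrope and ethanol added to both sets, and 300 µl is a reasonable elution volume. We might lose somewhat more from saline, but a severalfold difference is less likely, and this effect opposes any slight delay from blood.

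We should therefore expect similar threshold cycles, with the means probably within about one cycle and the blanks negative. As a rough guide, both sets should appear around cycles 29 to 32, depending on the assay and threshold. The calibration can go ahead as planned.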